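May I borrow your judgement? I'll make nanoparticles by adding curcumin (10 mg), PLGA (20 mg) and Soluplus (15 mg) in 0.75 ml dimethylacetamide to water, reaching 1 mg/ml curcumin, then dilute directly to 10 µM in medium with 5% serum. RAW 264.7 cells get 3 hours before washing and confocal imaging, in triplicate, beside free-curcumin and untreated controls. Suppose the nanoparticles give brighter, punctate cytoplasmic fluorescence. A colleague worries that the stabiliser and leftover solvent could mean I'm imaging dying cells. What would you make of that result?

Your colleague's worry is best judged from what actually reaches the cells. At 1 mg/ml, your stock is 10 ml of about 2.7 mM curcumin in 7.5% dimethylacetamide. Reaching 10 µM dilutes it about 270-fold, leaving roughly 0.03% solvent, 5.5 µg/ml Soluplus and 7.4 µg/ml PLGA. Acute solvent injury would generally need something approaching a percent, and that little Soluplus, a mild polymer, is very unlikely to damage membranes in the presence of serum. Provided you mix the dilution before adding it, the cells never meet the concentrated stock.

Over the first minutes, a macrophage encounters protein-coated particles in otherwise ordinary medium. It then ingests them and, over the following hours, moves them into endosomes and lysosomes. Curcumin at 10 µM may alter its signalling, and particles may raise the internal dose, but much of that remains in the polymer, and widespread death within three hours is unlikely. Puncta are what a functioning macrophage should produce, whereas dying cells would tend to shrink, bleb or detach. Prompt imaging after washing, with modest laser power, will keep them in that state.

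The more relevant limit is that curcumin fluoresces more strongly in hydrophobic surroundings and survives longer inside particles. Concentrating it into spots also makes it look brighter. These effects could account for a sizeable part of the difference from free drug, so brightness cannot be converted directly into a fold increase in uptake.

I would read your result as nanoparticle-associated curcumin taken up by living macrophages, most likely into endosomal or lysosomal compartments, provided the optical sections place the spots inside the cells. The stabiliser and solvent give you no good reason to change the plan. A viability dye in a parallel well would reassure your colleague, and extraction followed by HPLC would be needed only if you want to quantify the increase.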